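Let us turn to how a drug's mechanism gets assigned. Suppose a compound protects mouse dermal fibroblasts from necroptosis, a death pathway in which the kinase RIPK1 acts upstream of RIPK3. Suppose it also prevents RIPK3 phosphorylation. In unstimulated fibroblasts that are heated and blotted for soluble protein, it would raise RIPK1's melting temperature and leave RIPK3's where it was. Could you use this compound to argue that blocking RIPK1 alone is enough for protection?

Everything hangs on the word "alone", so ask what excludes RIPK3. The melting curve cannot. Put the RIPK3 inhibitor GSK′872 on these unstimulated fibroblasts and you see no detectable shift either, though it binds the purified kinase domain. Nor can phosphorylation separate the possibilities, because inhibiting either kinase removes that signal. A compound hitting both could produce every observation I have described.

To tell them apart, take RIPK3 out of the cell. Combine 10 µg of mouse kinase domain with SYPRO Orange in 25 µl, and watch the dye report unfolding as you heat from 25 to 80 °C at a degree per minute. Compare vehicle, 30 µM GSK′872 and a threefold compound series descending from 30 µM. Then ask whether the compound slows the purified enzyme, with GSK′872 as your benchmark again.

If it is silent in both tests while the benchmark responds, it probably spares that domain, and your argument gains support. If it shifts and inhibits RIPK3, choose a different compound to test your hypothesis.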